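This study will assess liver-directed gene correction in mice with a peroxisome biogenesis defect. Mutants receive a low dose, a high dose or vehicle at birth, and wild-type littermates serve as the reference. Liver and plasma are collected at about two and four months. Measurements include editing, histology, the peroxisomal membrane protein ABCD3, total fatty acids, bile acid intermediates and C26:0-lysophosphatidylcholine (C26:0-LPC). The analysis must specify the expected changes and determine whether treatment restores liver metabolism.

Two assays in this panel share a fatty acid but sample different pools. Total C26:0 sums chains across hydrolyzed lipids, whereas C26:0-LPC is one minor species governed by phospholipid turnover and possibly by supply from uncorrected tissues. Requiring both to normalize could misclassify an effective treatment.

We therefore predict approximately no reduction in C26:0-LPC at four months, in liver or plasma, at either dose. Efficacy will rest on total hepatic C26:0, hepatic C27 bile acid intermediates and diet-derived phytanic and pristanic acids, all of which should approach wild type. Plasma total C26:0 should decline only mildly.

All assays will use the same animals. For markers that separate age-matched controls, we will report (untreated − treated) / (untreated − wild type) with confidence intervals, comparing doses and ages to look for delayed responses. Unchanged C26:0-LPC will suggest inadequate correction only if editing, ABCD3, histology and the responsive lipids are also poor.

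These predictions rest on limited evidence from one mouse model. We will not interpret persistence as either permanent or harmless.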